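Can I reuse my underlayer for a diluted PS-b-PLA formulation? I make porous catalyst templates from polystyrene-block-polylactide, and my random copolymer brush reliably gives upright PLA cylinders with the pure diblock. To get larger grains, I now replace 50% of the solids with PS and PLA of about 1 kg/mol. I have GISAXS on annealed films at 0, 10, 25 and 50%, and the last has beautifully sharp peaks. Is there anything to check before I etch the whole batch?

The usual approach is to carry over the brush that worked for the pure diblock, but that assumes the additives leave the balance at the substrate unchanged. Very short chains probably crowd against a hard wall, and at your loading they could decide the orientation.

PS-b-PMMA is the warning case. A brush near 70% styrene stands its neat cylinders up, yet heavy dilution with 1 kg/mol homopolymers favors horizontal cylinders and mostly vertical lamellae, even across 300 nm. That evidence is narrow and does not establish what PLA will do, so test your own blend.

Start with the undiluted pattern and follow the primary peak, q*, through your series. Upright cylinders keep their first in-plane peak at q*. If the dominant one appears near 0.866q*, suspect that they have tipped over, although it will look like a 15% increase in spacing. Either orientation can give sharp peaks.

Next, fracture one film and image its full depth, since surface dots can also be spheres. If the cylinders are horizontal, screen brush compositions using the 50% formulation itself.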